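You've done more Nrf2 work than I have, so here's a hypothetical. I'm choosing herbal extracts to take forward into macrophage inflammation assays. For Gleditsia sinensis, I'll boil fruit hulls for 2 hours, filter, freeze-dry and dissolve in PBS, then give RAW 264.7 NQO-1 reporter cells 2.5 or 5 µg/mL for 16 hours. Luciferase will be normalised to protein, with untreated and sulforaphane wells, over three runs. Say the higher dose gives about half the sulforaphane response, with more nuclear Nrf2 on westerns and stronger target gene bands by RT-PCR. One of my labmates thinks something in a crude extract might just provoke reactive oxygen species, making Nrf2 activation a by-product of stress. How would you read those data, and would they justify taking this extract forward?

I picture the macrophage meeting a small amount of extract in its medium. Over the first minutes to hours, something slows Keap1-dependent turnover of Nrf2, which accumulates, enters the nucleus and drives transcription. By 16 hours, the cell has built up luciferase and its own target transcripts. The western and RT-PCR agreeing with the reporter make me confident that this is real pathway activation.

Could the first event be a burst of reactive oxygen species? It could, but Keap1 is a stress sensor, and sulforaphane itself works by reacting with its cysteines. A mild oxidant signal would be one route to activation. To change my decision, it would have to leave the cell injured at harvest. These hulls contain membrane-active saponins, but 5 µg/mL of total extract means at most a few micromolar, probably less, and serum would buffer them further. Peroxide from oxidising polyphenols should likewise be roughly low micromolar at most and readily cleared. I think substantial injury is unlikely, although normalising to protein doesn't exclude it.

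I also wonder whether the cell senses endotoxin, which survives boiling and can induce Nrf2 secondarily to inflammatory activation. Reaching 1 ng/mL would require about 0.02% of the extract by weight. That is possible with a contaminated batch, but nothing here points to it, and extract-only wells in the next assay would reveal such stimulation.

I would read these data as moderate, real Nrf2 activation by an undetermined mechanism, and yes, I would take the extract forward at 2.5 and 5 µg/mL. I would include parallel viability measurements and extract-only TNF-α and nitrite readings in the inflammation assays. Your labmate's idea can be explored later with catalase or an oxidant probe, bearing in mind that rescue by N-acetylcysteine is ambiguous because it also traps electrophiles. Whether the extract reduces inflammation, and does so through Nrf2, is what the next experiments must establish.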